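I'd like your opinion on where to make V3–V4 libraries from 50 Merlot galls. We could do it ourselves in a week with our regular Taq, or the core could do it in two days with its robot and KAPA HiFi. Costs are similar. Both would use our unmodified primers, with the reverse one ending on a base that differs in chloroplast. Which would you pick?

The two routes treat a mispaired primer tip differently, and that tip is your only barrier against chloroplast. Machinery that fixes copying errors will usually fix an intended mismatch too, taking the barrier down.

The core's KAPA HiFi proofreads in this way, so its libraries could be mostly chloroplast, leaving too few bacterial reads to compare galls. Not every lab sees this, and there is an unexplained exception in galls themselves, but I wouldn't stake 50 samples on it.

Make them yourselves. Taq leaves the mismatch alone, and that one base can remove nearly all chloroplast without blockers. If you need the core, supply a reverse primer with a phosphorothioate bond between the last two bases. Whichever you do, first sequence a few extracts alongside standard primers. Once chloroplast is confirmed to be almost gone, you can tentatively plan for 30–90% bacterial reads, with the rest mainly mitochondrial.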